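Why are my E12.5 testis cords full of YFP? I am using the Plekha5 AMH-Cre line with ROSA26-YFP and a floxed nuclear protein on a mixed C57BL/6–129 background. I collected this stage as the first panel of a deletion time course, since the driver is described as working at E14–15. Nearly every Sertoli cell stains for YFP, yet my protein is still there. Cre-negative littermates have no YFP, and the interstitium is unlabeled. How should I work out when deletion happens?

Most people would first order a new antibody or collect older embryos, assuming a leaky reporter and a failed knockout. Neither would locate onset. Your pattern fits early recombination: this line can label essentially all Sertoli cells by E12.5, while existing protein takes about another day to disappear. The familiar E14–15 figure means only that deletion had occurred by the time it was assayed.

Your most valuable next litter is a younger one.

First, collect E11.5 and identify males by PCR, because there are no cords to look at yet. Also collect E13.5, and continue to E14.5 if the protein persists. Include animals with Cre and YFP but wild-type target alleles, so you can see labeling apart from any mutant phenotype.

Second, costain YFP and your protein with GATA4 or WT1. Both mark other somatic cells too, so use cord position wherever you can. AMH and SOX9 are risky identifiers if they depend on your target. Leave out the PAX8-positive rete, where this Cre is inactive, and use neighboring cells that express your protein to confirm that staining worked.

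Third, work out two fractions for every embryo: labeled Sertoli cells over total Sertoli cells, and labeled cells without protein over total labeled cells.

Fourth, sort fetal YFP-positive cells and test for the deleted allele by PCR. The reporter is a separate locus and cannot prove target excision. Do not wait until birth, when recombined cells may have died.

Finally, give an interval for each event. For now, you can write only "reporter recombination occurred by E12.5." If E11.5 proves unlabeled, you can place it between those stages.

Not every lab sees the same timing, and the evidence for the one-day lag is thin. Check it for your protein, and do not assume E11.5 is negative until you have stained it.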